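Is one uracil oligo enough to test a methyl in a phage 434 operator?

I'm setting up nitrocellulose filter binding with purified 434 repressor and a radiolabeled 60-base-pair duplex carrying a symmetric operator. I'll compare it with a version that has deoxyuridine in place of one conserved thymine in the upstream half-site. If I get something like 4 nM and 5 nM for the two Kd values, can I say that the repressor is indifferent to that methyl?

No, those numbers would show only that the swap hardly changes overall affinity. Another phage repressor, that of 933W, gives a counterexample in vitro. Uracil at one position has just a slight effect on Kd, but with protein bound, DNase I cuts that half-site far more heavily. Meanwhile, a C:G pair there binds over five times more weakly, and a methyl on the cytosine repairs the defect completely. That single position doesn't predict what 434 will do, but it does undercut your inference.

Run C:G and 5-methyl-C:G versions of your position through the filter assay together. A clear preference for the methylated duplex supports recognition, whether through contact or through effects on stacking and shape.

Since you're radiolabeling anyway, footprinting is a reasonable addition. Put the label on just one end of one strand of the T, U and methyl-C duplexes, and digest each with and without saturating repressor. Downstream protection verifies occupancy. Any differences between duplexes that need repressor to appear point to a changed complex.

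Leave "indifferent" out of your draft and measure the cytosine pair.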